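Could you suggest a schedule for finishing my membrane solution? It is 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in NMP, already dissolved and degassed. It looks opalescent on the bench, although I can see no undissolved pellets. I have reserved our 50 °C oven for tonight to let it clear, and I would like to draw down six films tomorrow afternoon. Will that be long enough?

Swap the oven for a freezer suitable for solvents. Your formulation separates on heating and has two phases anywhere between 20 °C and boiling, so extra oven time cannot help.

Put the sealed bottle at about −16 °C tonight, and don't worry if it sets. Tomorrow, leave it closed until it reaches room temperature, and go no warmer. Once it is clear and smooth, draw your films promptly on unheated glass. It is only metastable, but separation restarts slowly. Overnight is a starting guess, so chill longer if haze remains.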